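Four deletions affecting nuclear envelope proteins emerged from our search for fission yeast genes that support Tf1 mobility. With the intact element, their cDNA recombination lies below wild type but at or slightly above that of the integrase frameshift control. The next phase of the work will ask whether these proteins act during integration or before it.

A quick verdict would assign all four to integration and could bury a real import defect. Merely having integrase protein increases recombination, so a clean integration block should leave approximately two-thirds of the wild-type signal. Frameshift-level recombination is about a third less than that.

We will first establish the proper expectation using several catalytic-site substitutions that preserve integrase abundance and abolish insertion. These will be grown in liquid alongside the deletions, wild type and frameshift, with an identical reporter. Recombinants per viable cell will be scaled to wild type, giving R for each deletion and a mean B for the substitutions.

If B is near 0.67, our provisional cutoff will be R = 0.60, adjusted for variation among alleles and replicates. Lower values will prompt investigation of expression, reverse transcription, import and recombination. We will treat R/B as approximate.

Any deletion that halves Gag or integrase, or worse, will be set aside. Passing strains will be retested with the frameshift element, which should erase their advantage. DNA blots will assess mature cDNA, although they cannot demonstrate nuclear entry.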